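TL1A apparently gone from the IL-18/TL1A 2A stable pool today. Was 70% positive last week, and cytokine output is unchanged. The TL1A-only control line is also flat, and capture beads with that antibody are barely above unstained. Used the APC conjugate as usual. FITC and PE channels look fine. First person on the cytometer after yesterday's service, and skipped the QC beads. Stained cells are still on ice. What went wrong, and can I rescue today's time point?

The likeliest fault is the red laser or its detection path after the service, and today's samples are probably fine. Capture beads don't depend on TL1A expression, so their failure points to the instrument or antibody, and FITC and PE use other lasers.

Keep the cells cold and dark, and run the QC beads now.

- If the red channels fail, check that the laser is on, its delay is correct and the APC filter, usually around 660/20, is seated. Ask the core to call the engineer if that doesn't restore the signal.
- If QC passes, check your APC voltage and configuration, then run capture beads with another APC antibody. If those are bright, suspect your TL1A vial or a staining omission, and restain with a fresh vial or a PE conjugate.

The quickest rescue is to read the same tubes on another cytometer with a red laser, starting with the beads and TL1A-only line. If none is free within a few hours, fix in 1 to 2% methanol-free formaldehyde for 15 minutes, wash, and store dark at 4°C to read within a day or two. Do any restaining before fixation, and treat controls identically.

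Percent positive should remain broadly comparable with last week, but raw intensity won't be across instruments or a realignment. Disregard the flat run.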